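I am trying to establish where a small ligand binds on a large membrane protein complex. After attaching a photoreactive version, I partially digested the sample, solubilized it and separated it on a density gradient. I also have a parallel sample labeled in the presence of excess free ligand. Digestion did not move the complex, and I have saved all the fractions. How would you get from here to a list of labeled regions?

The usual first move is to analyze just the complex's peak. However, a cleaved complex can sediment almost normally after losing a large, heavily labeled piece. Support for this is thin, so test your own preparation. Check label and protein on gels of the entire gradient, including the pellet. Sequence the bands that free ligand suppresses, because upper fractions may mix your fragments with unrelated ligand-binding proteins. Then compare the peak with a labeled digest of purified complex loaded without separation. Assign labeled regions only after accounting for bands the peak lacks.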